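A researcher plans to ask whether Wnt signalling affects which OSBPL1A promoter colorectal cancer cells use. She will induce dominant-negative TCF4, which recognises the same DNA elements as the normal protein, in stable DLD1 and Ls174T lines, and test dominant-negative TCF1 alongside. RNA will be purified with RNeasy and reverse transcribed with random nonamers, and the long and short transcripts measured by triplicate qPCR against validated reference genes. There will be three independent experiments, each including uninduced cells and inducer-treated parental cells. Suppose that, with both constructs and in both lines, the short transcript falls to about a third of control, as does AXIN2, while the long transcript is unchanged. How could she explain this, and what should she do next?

Consider what these cells experience after induction. Both lines have constitutively active β-catenin, through APC loss in DLD1 and a β-catenin mutation in Ls174T. Over several hours, the truncated TCF accumulates and occupies Wnt response elements without recruiting β-catenin. Target transcription drops, and existing messages decay. Lysis in RNeasy buffer then stops the process almost at once, and the fall in AXIN2 shows that Wnt output was suppressed at harvest.

Could the overexpressed protein change the ratio through some side effect? It would have to lower one transcript threefold, spare the other, and do so with two constructs in two lines. General transcriptional stress fits that poorly, and the parental controls cover the inducer. The constructs do share their binding specificity, but occupying TCF sites is the intended intervention, and the matching AXIN2 response makes an unrelated effect unlikely.

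The cells also begin to arrest in G1 and differentiate over roughly the first day or two. A late harvest could therefore capture a promoter responding to that new state. This would still be a consequence of blocking Wnt, so it affects only whether you can call the regulation direct.

The best explanation is that β-catenin/TCF signalling sustains the short transcript's promoter, while the long transcript's promoter is independent of it under these conditions. Blocking Wnt shifts the balance towards the long form without increasing its amount. Next, she should run a time course at about 4, 8, 12 and 24 hours, measuring nascent RNA to see whether short-transcript synthesis falls alongside AXIN2 and before arrest. She should then look for TCF4 and β-catenin binding near that promoter by ChIP, and test candidate sites by mutating them in a reporter or at the endogenous locus. Knocking down β-catenin would provide independent confirmation, and I would expect the same selective fall.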